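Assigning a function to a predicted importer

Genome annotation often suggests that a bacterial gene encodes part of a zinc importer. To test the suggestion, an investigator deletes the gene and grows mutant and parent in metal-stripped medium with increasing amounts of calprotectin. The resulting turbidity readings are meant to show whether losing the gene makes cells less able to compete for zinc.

Calprotectin binds manganese as well as zinc. A zinc importer cannot relieve manganese starvation, so the parent may stall alongside the mutant and conceal the defect.

Run the main dose series with about 25 µM manganese and no added zinc. Manganese must exceed the protein's capacity, which in µM is the dose in µg/mL divided by 24. An uptake mutant should then trail its parent and recover when given zinc. Experience differs between laboratories, so check in a pilot that your organism tolerates this much manganese and that the parent benefits.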